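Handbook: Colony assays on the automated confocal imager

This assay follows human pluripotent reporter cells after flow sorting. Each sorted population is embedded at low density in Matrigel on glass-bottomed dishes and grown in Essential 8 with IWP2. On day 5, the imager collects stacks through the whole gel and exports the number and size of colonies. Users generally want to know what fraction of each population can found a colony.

Each colony the imager records comes from a cell that survived isolation in the gel and then divided. Cells lost at seeding are scored as unable to form colonies. In albumin-free Essential 8 (E8), many are lost even with the Y-27632 that protects flat cultures, so the exported counts run low.

1. **Put both albumin and Y-27632 in the seeding medium.** This matters most, because together they give survival similar to CloneR. Dissolve 100 mg human or bovine serum albumin in 10 mL complete E8 (1% w/v), filter-sterilise, and add 10 µL of 10 mM Y-27632 (10 µM final). You can substitute 10% CloneR for the pair.
2. Add 10 µL of 2 mM IWP2 (2 µM final) to either version to suppress mesodermal differentiation.
3. Suspend about 3,000 sorted cells in 100 µL of this medium and mix with 100 µL Matrigel per 35 mm dish. Low density keeps colonies distinguishable.
4. Allow 30–60 minutes at 37°C so that the gel sets, then add 3 mL seeding medium.
5. Remove albumin or CloneR at the 24-hour medium change. Continue IWP2, and retain Y-27632 until you have tested earlier withdrawal, since the best timing is unknown.
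6. Image on day 5 and calculate percentage efficiency as 100 × colonies / cells seeded.
7. Confirm identity, which counts cannot establish. Look for single-layered rosettes with one Ezrin-lined lumen, positive for OCT4, SOX2, NANOG and OTX2 and negative for TBXT.
8. Include a mixture of fluorescent and unlabelled cells, because mosaic colonies expose aggregation after sorting.
9. Validate each new line with triplicates of Y-27632 alone, albumin alone, both, and CloneR. Results vary between laboratories, and these doses have not been optimised. If survival stays low, try supplementing for all five days.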